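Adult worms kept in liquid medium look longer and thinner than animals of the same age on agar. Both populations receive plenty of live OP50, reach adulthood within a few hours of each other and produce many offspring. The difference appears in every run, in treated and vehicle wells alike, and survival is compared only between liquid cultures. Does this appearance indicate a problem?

No, this is the normal appearance of worms grown in liquid. They are typically longer and thinner than animals on agar, probably because swimming and feeding on suspended bacteria differ from crawling through a dense lawn.

The main concern with thin worms would be underfeeding, but that delays development and sharply reduces broods, and yours mature on time and reproduce well. The shape also appears in vehicle wells and in every run, so it reflects the culture format. Because you compare survival only between liquid cultures, all groups share that environment and the comparison is valid.

Carry on with the same protocol. There is no need to add food to make them resemble plate animals, and doing so could shift your baseline, since bacterial concentration itself affects lifespan.

A few habits are useful when working with these animals:

- Judge treated worms against vehicle controls of the same age in the same run. A photograph of healthy day 1 adults in liquid makes a handy reference for anyone used to plates.
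- Stage them by vulval development and the first appearance of eggs, because size expectations from agar can mislead you.
- If you use imaging software, set its length and width limits with liquid-grown animals so that it does not reject healthy, slender worms.
- Keep food concentration, volume and worms per well consistent, and use liquid-grown controls for any later measurements of size, fat or gene expression.

It would only be worth investigating a change from the present pattern, such as worms becoming pale and stunted, maturing a day late or producing few offspring, particularly in wells that have cleared. You would then check food supply and crowding first. Nothing you describe suggests that, so simply state in your methods that survival was measured in liquid and keep using the data.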